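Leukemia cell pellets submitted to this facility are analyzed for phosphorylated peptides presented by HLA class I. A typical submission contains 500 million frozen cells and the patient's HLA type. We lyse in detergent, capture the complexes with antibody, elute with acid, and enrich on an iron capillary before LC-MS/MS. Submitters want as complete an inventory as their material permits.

The key step is cleanup by hydrophilic interaction chromatography (HILIC). Routine C18 can lose water-loving peptides and pass along detergents and polymers that weaken ionization.

1. Include 100 U/mL Benzonase and 2 mM MgCl₂ at lysis, because co-purifying DNA blocks capillaries. Watch for EDTA, which deprives the enzyme of magnesium.
2. Add phosphopeptide standards to the acid eluate and dry it. They will report on recovery and esterification.
3. Build the HILIC tip from 10 µL polyhydroxyethyl aspartamide (12–20 µm, 200 Å), with glass fiber underneath to hold the bed. Spin at 350 × g.
4. Make binding solvent, which is 90% acetonitrile with 20 mM ammonium formate, pH 3. Clean the resin with successive 100 µL volumes of 0.5% formic acid, binding solvent, 200 mM ammonium formate, and water. Restore binding conditions with two passes of binding solvent.
5. Redissolve the sample in 10 µL of 200 mM ammonium formate before adding 90 µL acetonitrile, since peptides dissolve better in the aqueous portion. Load, then flush out contaminants with 100 µL binding solvent.
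6. Release peptides with 2 × 100 µL of 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would also release proteins.
7. Inspect an unenriched aliquot for polymer ladders, β2-microglobulin, and peptide signal to judge how much to enrich.
8. Dry the sample, then dry it twice from methanol, because water opposes esterification.
9. Working in a fume hood, add 80 µL anhydrous 3 M methanolic HCl for 15 minutes. Dry and repeat. This stops carboxylates from binding iron, and longer incubation promotes side products.
10. Reconstitute in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid. Load at 0.5 µL/min onto Fe-NTA, which tends to give better coverage than iminodiacetic acid resin.
11. Search with +14.0157 Da on Asp, Glu, and C-termini to account for the esters.

Support for these choices is limited, and HILIC's advantage is unconfirmed for phosphopeptides specifically. It may shrink with clean samples or when C18 is run with trifluoroacetic acid. Divide a plentiful sample between both cleanups to check.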